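Only five to ten kilodaltons separate amyloid precursor protein from its secreted form, too little to part them reliably on a blot of brain extract. An antibody that recognises both therefore exaggerates secretion, unless the full-length protein has been excluded.

Drug researchers face something similar when a fat-tagged oligonucleotide emerges from a sizing column alongside albumin. Albumin seems the obvious carrier, but the peak can survive its absence, possibly thanks to other proteins of that size. Sharing a position makes different molecules look like one.

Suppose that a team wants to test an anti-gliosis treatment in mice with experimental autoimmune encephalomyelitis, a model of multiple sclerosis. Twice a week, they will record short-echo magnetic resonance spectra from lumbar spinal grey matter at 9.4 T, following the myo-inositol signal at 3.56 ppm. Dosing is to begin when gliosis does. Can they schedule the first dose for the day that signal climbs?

This schedule also trusts a location to identify a molecule. The spectral peak is the band on the blot, and myo-inositol, like albumin, is the name everybody expects. But the neurotransmitter glycine resonates almost in the same spot. The team would overcount myo-inositol and might time their treatment to the wrong process.

In this tissue glycine appears to supply most of the peak, making it the likelier explanation for a climb. The team should fix the dosing day from a pilot series of cords stained for astrocytes and microglia. Their spectral fits should include both compounds from the outset and extend to 4.2 ppm, taking in another myo-inositol signal. If the fitting uncertainty for myo-inositol, its Cramér-Rao bound, usually exceeds about 15%, they should report its time course as undetermined.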